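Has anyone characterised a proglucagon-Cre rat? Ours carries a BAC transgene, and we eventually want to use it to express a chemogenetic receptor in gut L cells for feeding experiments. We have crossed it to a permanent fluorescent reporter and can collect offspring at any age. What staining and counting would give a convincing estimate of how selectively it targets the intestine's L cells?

**Best answer:** The natural first move is to count chromogranin A overlap in the epithelium, perhaps adding HuC/D and then CD45 for stray cells. That could miss an important population. In mice, BAC proglucagon-Cre also labels hormone-negative mesenchyme in villus cores, which none of those stains identifies. It appears after birth and can apparently produce phenotypes of its own. Your rat may differ, so check directly.

Collect animals at the age of your feeding experiments, including proximal duodenum. Stain for GLP-1 plus both vimentin and α-smooth muscle actin, as one mesenchymal marker may miss cells. Give the lamina propria equal standing with the epithelium, and search plenty of villi for patches of spindle cells or strands resembling lacteals. Resolve overlaps with confocal stacks, weighing location, shape and hormone together, because vimentin can occur in L cells.

For each rat and region, divide fluorescent GLP-1 cells by all fluorescent cells, including stroma, for specificity. Divide them by all GLP-1 cells for coverage, and note the fraction of labelled cores. If cores light up, check whether your receptor is expressed there too.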